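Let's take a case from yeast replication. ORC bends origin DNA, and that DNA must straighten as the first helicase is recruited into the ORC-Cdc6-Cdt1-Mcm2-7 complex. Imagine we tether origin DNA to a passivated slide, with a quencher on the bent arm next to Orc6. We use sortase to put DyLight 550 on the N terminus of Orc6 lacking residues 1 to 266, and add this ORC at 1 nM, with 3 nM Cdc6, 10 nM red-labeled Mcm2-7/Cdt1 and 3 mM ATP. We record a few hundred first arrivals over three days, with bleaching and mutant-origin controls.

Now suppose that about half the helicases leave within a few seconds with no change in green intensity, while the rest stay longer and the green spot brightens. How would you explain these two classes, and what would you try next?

I first wonder whether the truncation creates the failures. It removes Orc6's N-terminal domain and linker, which matter for the later steps leading to the second helicase. The C-terminal region that binds ORC and bent DNA remains, and first OCCM assembly depends little on Orc6, so neither the deletion nor a small sortase junction should abort half the arrivals.

Next I consider what else the labels do. The helicase's red dye could accept energy, but that would dim green. Protein contact could brighten DyLight 550, though probably modestly beside relief of strong quenching, and quencher-free DNA would measure that. Bleaching or slide sticking could mimic brief visits, but the bleaching and mutant-origin controls cover those.

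I therefore read the short visits as helicases that dock on ORC-Cdc6 and leave while the DNA is still bent. The longer visits are those in which DNA straightens and enters the Mcm2-7 channel, forming a stable OCCM. One population choosing between dissociation and progression at similar rates would give this split.

Next I'd measure the delay from arrival to brightening, which should resemble the short visits' lifetime if both leave the same intermediate. Then I'd obstruct the Mcm2-Mcm5 gate to ask whether straightening precedes DNA entry or requires it.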